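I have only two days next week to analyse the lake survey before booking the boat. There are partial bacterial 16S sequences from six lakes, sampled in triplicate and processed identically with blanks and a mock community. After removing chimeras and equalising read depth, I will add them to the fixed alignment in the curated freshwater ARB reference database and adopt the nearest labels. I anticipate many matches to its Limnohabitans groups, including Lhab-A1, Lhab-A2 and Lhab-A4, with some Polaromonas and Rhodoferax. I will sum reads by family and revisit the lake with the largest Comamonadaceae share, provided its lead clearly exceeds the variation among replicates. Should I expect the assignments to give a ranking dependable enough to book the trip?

Partial 16S reads may not separate Lhab-A1, Lhab-A2 and Lhab-A4 reliably, and taking the nearest label can make an uncertain placement look definite. What matters for us is where a misplaced read ends up. If it moves between those groups, or even to Polaromonas or Rhodoferax, it stays within Comamonadaceae as conventionally defined. Summing by family cancels those errors. Some taxonomies fold the family into Burkholderiaceae, but using one reference throughout keeps our boundary the same for every lake.

Reads crossing the family boundary would matter more. A freshwater reference lacks some soil and sediment organisms, and their reads will be given the closest available name. To inflate our total, though, they must lie nearer to Comamonadaceae than to anything else represented. Common neighbours such as Polynucleobacter and the freshwater methylotrophs have their own references, and distant organisms have no particular reason to land in our family. Changing the winner would take an abundant, missing relative concentrated in one lake, and nothing here suggests one. These are lake samples being matched to a lake reference, and the expected genera are well covered.

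Before assignment, extraction efficiency, primer preference and gene copy number will all distort read shares relative to cell counts. Identical processing makes those distortions broadly similar across lakes, while the mock community and blanks would expose gross bias or contamination. We are also choosing by share, so we do not need absolute abundance.

Equalising depth discards reads, but costs little precision for a common family. If we kept 5,000 reads and the share were 20 percent, sampling error would be about 0.6 percentage points. That noise will be included in the spread among triplicates, and we already require the leading lake to stand clearly beyond that spread, which guards against booking on a near tie.

Yes, the family ranking is very likely to be dependable enough for this decision. We can analyse as planned and book the boat if a clear leader emerges.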